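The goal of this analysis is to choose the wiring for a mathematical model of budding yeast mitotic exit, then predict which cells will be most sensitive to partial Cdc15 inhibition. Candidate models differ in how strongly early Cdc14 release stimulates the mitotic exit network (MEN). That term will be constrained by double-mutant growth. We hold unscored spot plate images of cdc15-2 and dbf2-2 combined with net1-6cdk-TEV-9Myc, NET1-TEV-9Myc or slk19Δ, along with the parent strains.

Fitting will wait for data from untagged net1-6cdk. The coupling term depends on the direction of the genetic interaction, and this allele suppresses both MEN mutants when untagged but reportedly enhances them when tagged. Using the existing images could therefore carry the wrong sign into every inhibitor prediction. Normalizing to NET1-TEV-9Myc would not repair this, because it assumes that the tag acts equally on normal and mutant Net1.

The tagged mutant will supply a PCR fragment containing the substitutions alone. We will place a counterselectable cassette at NET1 in our wild type and replace it scarlessly with this fragment, working in a diploid to avoid the growth cost of disruption. Full-length sequencing must show every substitution and the native termination codon.

After crossing to each MEN mutant, we will germinate spores at 23°C, identify the allele by sequencing, and verify heat sensitivity in the MEN single mutants. Several independent doubles and their single-mutant siblings will be spotted in tenfold steps at temperatures spanning each growth limit. These plates will provide the growth constraints. The slk19Δ strains will be positive controls for enhancement and will be excluded from fitting, because Slk19 has other functions.

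Imaging must confirm that the new allele holds Cdc14 in the nucleolus at the onset of spindle elongation. Timing parameters will come from synchronized cultures, since colony growth does not measure them. At 25°C, we anticipate a release delay of around ten minutes and nearly normal spindle disassembly, Cdc14 return and separation.

The reported reversal is unexplained, concerns a single allele, and relies partly on unpublished observations. If old and new plates disagree, we will assay NET1 and net1-6cdk, each with and without the tag, side by side. Suppression alone will not justify an inhibitory link from early release to the MEN, so we will also fit a model in which the substitutions affect Net1 independently and report predictions under both.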